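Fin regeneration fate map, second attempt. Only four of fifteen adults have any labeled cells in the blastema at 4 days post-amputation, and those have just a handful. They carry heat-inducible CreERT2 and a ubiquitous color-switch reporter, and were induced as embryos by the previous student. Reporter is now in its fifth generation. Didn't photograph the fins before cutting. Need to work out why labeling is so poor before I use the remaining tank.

My best bet is that these fins were barely labeled before I cut them, either because the embryonic induction hit few fin progenitors or because the reporter has been silenced. The blastema comes from cells near the cut, so sparse clones would leave most regenerates blank. Without photographs I can't prove that, but the stumps and uncut fins should tell me.

First I'll image all fifteen in both channels, including the stump, other fins and flank, alongside a few uncut fish from the remaining tank.

If the default color is bright throughout but switched cells are rare, recombination was poor. I'll look up the previous student's stage, dose and heat shock, and genotype for Cre. The fix is reinduction, piloted on three or four fish with an hour at 37 to 38°C, reached gradually, then about 2 µM fresh 4-OHT overnight in the dark. I'll repeat that three times with rest days, include a heat-only control, and score a week later. This labels adult cells, so it won't do if my question is about embryonic origin.

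If both colors are dim or patchy, silencing is likelier. That is plausible by generation five, and some ubiquitous promoters also fade in adult tissues. Finding the recombined allele readily by PCR in dark fin tissue would support it. More drug won't help, so I'd need carriers with uniformly bright adult fins, or fresh reporter stock.

If the stumps are well labeled but the blastemas aren't, I'll check whether labeled rays actually reach the cut, then reimage by confocal at 7 and 14 days, since weak signal is easy to miss.

The remaining tank stays uncut until screened. I'll photograph each fin, house the fish individually, and amputate through labeled patches. Meanwhile I'll cross the brightest carriers, induce with fresh drug, and raise only well-switched larvae, since replacements take about three months. If the tank is unusable, they will already be growing.

If those embryos also switch poorly, I'll try many short pulses, since each shock supplies CreERT2 only briefly. That means an early shock, then 16 thermocycler cycles from 24 hpf (25 minutes at 37°C, 45 at 28.5°C, lid heat off), with embryos singly in PCR tubes of 10 µM 4-OHT. It may not help this reporter, so I'll check switching and survival against single-shock siblings.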